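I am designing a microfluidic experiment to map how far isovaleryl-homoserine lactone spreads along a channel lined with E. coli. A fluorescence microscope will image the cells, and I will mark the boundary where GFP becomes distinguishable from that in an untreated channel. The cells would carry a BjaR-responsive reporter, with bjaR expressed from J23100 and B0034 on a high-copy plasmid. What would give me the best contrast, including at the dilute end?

Start with the plasmid, because longer exposures also brighten the background that plentiful BjaR generates without inducer. Weaken its translation by substituting B0033 for B0034, preserving ATG and the reporter. In ordinary E. coli cultures this yields about tenfold less leak and fourfold more induced GFP, but requires around fourfold more inducer for a half-maximal response. Your dilute end needs that sensitivity, so add BjaR S107R, which lowers the requirement about sixfold. Growth on a chip differs, so confirm the signal with a known low dose in the device, then map with the B0033 S107R strain.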